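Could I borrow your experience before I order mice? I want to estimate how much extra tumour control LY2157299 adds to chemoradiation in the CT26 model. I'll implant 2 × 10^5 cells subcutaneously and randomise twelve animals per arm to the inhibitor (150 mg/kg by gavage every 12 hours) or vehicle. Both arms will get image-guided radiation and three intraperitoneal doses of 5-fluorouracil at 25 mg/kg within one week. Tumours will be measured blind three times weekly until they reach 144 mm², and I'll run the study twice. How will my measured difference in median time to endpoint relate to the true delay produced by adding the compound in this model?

LY2157299 inhibits ALK5, the type I TGFβ receptor kinase. It clears quickly, which is why it's given twice daily, and your dose is in the usual range for mice. Radiation activates TGFβ in tumours, which supports repair and restrains T cells, so blocking it can plausibly add control. CT26 in its normal BALB/c host has the intact immune system needed for that contribution to appear.

Now, what else could separate your arms? Both get the same radiation and 5-fluorouracil, and the vehicle arm shares the stress of gavage. Randomisation deals with differences in starting tumours, and blinding keeps expectations out of the caliper readings. Area is an imperfect measure of tumour burden, but both arms are timed to the same threshold. Measuring three times a week means you'll spot each crossing up to two or three days late, again in both arms, so that mostly cancels and just makes the estimate a little coarser.

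I do wonder about cures, since those mice never reach 144 mm². A median copes with a few, though, provided you keep them in the Kaplan–Meier analysis as censored at last follow-up. You'd need about half an arm to stay below endpoint before its median became unavailable, and that would be obvious, leaving you a lower bound on the delay.

So your measured difference should be a fair estimate of the true added delay for this regimen, with no built-in reason to run high or low. With twelve per arm, the two runs could easily differ by a few days through chance. Count from the same starting day in both arms, show each run, and give a combined estimate with a confidence interval, treating run as a block. I'd go ahead and order the mice.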